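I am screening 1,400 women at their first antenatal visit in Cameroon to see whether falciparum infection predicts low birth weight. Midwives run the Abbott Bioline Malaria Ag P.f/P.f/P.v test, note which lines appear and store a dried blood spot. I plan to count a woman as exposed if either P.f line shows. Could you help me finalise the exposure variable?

Code women with only T2, the falciparum pLDH line, as "malaria positive, species unresolved", and do not count them as falciparum even provisionally. That pattern appears to be the usual result of P. malariae and P. ovale infections, so your rule would mix other species into the exposed group. Treat these women promptly under national pregnancy guidelines, covering possible falciparum, and assign exposure after four-species PCR on their spots. Evidence for this cross-reaction is limited and laboratories disagree, so check it by tabulating your line patterns against PCR species.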